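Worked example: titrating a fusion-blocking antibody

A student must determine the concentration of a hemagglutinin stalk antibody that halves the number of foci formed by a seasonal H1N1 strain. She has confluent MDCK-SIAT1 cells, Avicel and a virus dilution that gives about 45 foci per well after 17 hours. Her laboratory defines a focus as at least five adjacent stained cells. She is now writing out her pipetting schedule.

The most important addition comes after infection. She should adsorb virus for one hour, then apply 0.5% Avicel containing each antibody dilution at full final strength. Infections whose spread is blocked never reach five cells and so register as inhibited. Treating only the inoculum seems logical for a fusion blocker, but can overestimate the EC50 severalfold to more than tenfold. Omitting preincubation, by contrast, may cost nothing. As the supporting evidence is limited, she should drop it only after triplicate overlay-only and continuous-exposure titrations agree.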